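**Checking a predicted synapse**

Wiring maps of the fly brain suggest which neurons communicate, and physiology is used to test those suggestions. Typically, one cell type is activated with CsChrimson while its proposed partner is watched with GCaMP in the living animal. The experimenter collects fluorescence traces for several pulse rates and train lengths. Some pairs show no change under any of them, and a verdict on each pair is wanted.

Such traces reflect excitation and inhibition arriving together, and inhibition can cancel the entire visible response. Varying the pulses therefore cannot prove a contact nonfunctional. Before judging a silent pair, expose the brain to 150-300 µM picrotoxin and 50 µM CGP54626 for 15 minutes, then restimulate while imaging the dendrites. Since this releases spontaneous firing, require light-locked responses that are missing from drug-treated flies lacking retinal. The recipe is provisional, and is unsuitable for connections that themselves use GABA receptors or glutamate-gated chloride channels. Even after treatment, silence proves little.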